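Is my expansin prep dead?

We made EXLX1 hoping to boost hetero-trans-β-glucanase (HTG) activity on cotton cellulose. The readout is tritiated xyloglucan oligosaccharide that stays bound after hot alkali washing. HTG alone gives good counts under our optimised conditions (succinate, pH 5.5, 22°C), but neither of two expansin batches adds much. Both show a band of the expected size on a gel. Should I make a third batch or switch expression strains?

Calling those batches dead could mean discarding perfectly good protein. Active EXLX1 may give no detectable boost at pH 5.5, the very condition that suits HTG best. Its contribution is generally largest nearer 4.5, with a smaller one around 6–6.8. This rests on limited test-tube work, so check it with the material you already have.

Make up reactions at 4.5, 5.5, 6.0 and 6.8, using a meter on larger dummy mixes to verify the final values. At all four, run each batch against its own storage buffer, with three or more tubes per treatment. Keep incorporation linear with time and subtract counts obtained with inactivated HTG. Compare treatments within each pH, looking at the added rate as well as the fold change, which swells when HTG is slow.

If a boost emerges, stay at that pH for controls. More expansin should give more stimulation, while expansin by itself should make no product. The boost should withstand excess bovine serum albumin (16.7 mg/mL) and vanish when soluble mixed-linkage glucan replaces cotton. Revisit expression only if the whole range stays flat.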